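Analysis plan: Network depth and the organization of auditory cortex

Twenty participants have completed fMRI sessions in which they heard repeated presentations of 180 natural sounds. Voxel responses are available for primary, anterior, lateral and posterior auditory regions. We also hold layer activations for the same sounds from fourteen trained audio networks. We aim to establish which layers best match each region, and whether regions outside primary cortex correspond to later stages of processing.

We will assign every layer twice, by regression and by representational similarity analysis (RSA), and judge their agreement against each metric's own reliability. Regression can ignore features absent from the brain, whereas RSA penalizes them. Neither is established as correct, and bootstrapping either alone would conceal their disagreement.

1. We will fit cross-validated ridge models from time-averaged layer activations to each voxel. Held-out scores will be the squared correlation divided by the product of the measured and predicted responses' reliabilities. Each participant's regional assignment will be the median best layer across voxels.
2. For RSA, we will calculate one minus the Pearson correlation between patterns for all sound pairs, per layer and per participant's region. The layer with the highest Spearman correlation to the regional dissimilarities will be selected, then scored on held-out sounds. Correlating each participant's dissimilarities with the others' average will give the ceiling.
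3. Only networks outpredicting a spectrotemporal filterbank will be interpreted. Assignments will become relative depths, (index − 1)/(number of layers − 1), averaged across participants.
4. Over all network-region pairs, we will correlate depths between metrics and, within each metric, between independent participant halves. Low split-half agreement will indicate noise. High split-half agreement with much lower between-metric agreement will indicate metric dependence, which further recruitment is unlikely to resolve. Evidence on this gap is limited, so we will assume no particular size.
5. Regional differences will undergo paired signed-rank tests across networks, separately by metric. We will check that any ordering vanishes when weights are permuted within layers.
6. Adjacent panels, one per metric, will plot primary against non-primary depth with one point per network.

We will name a layer outright only where the metrics concur, labeling other assignments by metric. Our main conclusion will rest on what both support, even if that is only regional order. Agreement will not be taken as proof of shared computation.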